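Chemists use hot thiolate to take methyl groups off sulfur. But when two such sulfurs flank the bond joining two aromatic rings, one sulfur can leave altogether as a new ring closes. The methyl signals disappear just as hoped, so the wrong product gets accepted.

Biochemists attach bulky labels to reveal extra sulfur on proteins. Linked subunits can emerge as labelled singles, probably because labelling severs their bridge, and the pairs go uncounted. Each operation does more than its name suggests.

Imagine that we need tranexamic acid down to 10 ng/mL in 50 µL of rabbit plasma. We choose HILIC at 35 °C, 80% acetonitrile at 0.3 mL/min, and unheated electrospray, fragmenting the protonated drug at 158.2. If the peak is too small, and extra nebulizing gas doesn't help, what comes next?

We've called our operation protonation, but energetic conditions permit competing changes, and whatever takes another route goes missing. Our protonated drug is undercounted like those pairs, and our unexpected ring is an acetonitrile adduct. We could abandon a workable assay as insensitive.

You have to know this particular behaviour: extra nebulizing gas and faster flow drive almost everything into the adduct, even with total signal rising. Poor desolvation probably contributes, but maximum drying doesn't reverse the balance. Here, happily, the side product is worth keeping, since it offers a roughly sixfold lower limit. Check both ions on-column, drop to 0.1 mL/min with nebulizing gas at 1.5 L/min, and quantify 199.3 → 95.1 against the labeled standard's adduct. Then verify accuracy and precision at 10 ng/mL.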